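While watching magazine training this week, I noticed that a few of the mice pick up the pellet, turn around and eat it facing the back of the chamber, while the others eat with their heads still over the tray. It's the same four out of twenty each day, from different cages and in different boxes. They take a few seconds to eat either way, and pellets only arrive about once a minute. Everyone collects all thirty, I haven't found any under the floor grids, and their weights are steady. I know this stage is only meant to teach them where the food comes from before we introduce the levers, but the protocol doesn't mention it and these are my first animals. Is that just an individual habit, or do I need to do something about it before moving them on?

That's just an individual habit, and you can move them on with the others. Mice often carry food a short distance or turn to face a preferred direction before eating. Yours are finding and eating all thirty pellets, which is what this stage is for, and they finish long before the next one arrives.

Once the levers are in, those four may take a moment longer to resume pressing after a reward, but that shouldn't hinder learning. If you measure collection latency, time it from pellet delivery to the first head entry, so where they eat won't affect it.

Jot the habit down in their records and keep the procedure the same for all twenty. Heading promptly to the tray when the dispenser sounds is the best sign that they're ready.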